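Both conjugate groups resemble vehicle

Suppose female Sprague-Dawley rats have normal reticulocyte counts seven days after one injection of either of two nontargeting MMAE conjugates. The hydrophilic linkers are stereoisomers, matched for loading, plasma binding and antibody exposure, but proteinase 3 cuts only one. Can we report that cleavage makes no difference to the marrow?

The usual first move is to repeat the experiment with more rats, but what you need is more doses. Such linkers can look alike a week after one injection, while repeated dosing depletes marrow markedly with the sensitive linker and minimally with the resistant one.

Give vehicle or conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Count reticulocytes and neutrophils on days 23 and 29, and grade sternal and femoral marrow on day 29. Treat the early tie as inconclusive, and report the comparison from these later readings.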